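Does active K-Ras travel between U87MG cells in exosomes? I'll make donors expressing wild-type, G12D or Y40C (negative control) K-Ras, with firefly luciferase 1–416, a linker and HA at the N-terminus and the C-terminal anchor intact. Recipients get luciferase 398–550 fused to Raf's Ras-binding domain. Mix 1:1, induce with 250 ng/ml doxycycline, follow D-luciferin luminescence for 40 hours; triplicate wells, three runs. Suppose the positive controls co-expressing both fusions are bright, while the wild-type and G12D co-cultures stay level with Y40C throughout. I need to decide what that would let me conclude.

Light here requires tagged K-Ras to reach the cytosolic face of a recipient membrane, be GTP-loaded, bind the Raf domain and reconstitute luciferase. With no transfer at all, you would see equal background in all three co-cultures, which is your supposed result. The question is what else could look like that.

The tag could in principle keep K-Ras out of exosomes, or be cleaved off. However, the fusion is only about 70 kDa, exosomes accommodate larger proteins, and the C-terminal anchor that directs membrane association is intact. Bright positive controls also show that a useful amount remains intact and functional. Exclusion or cleavage would have to be nearly complete to explain the result alone, which I think unlikely. An HA blot of donor vesicles for full-length fusion would check it.

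Sensitivity matters more. Your positive controls make both partners in the same cell, whereas transfer would probably deliver only a tiny fraction of that amount. If the control were, for illustration, a thousand times the smallest detectable increase, delivery below roughly 0.1% of its level would be invisible. K-Ras that entered recipients but stayed enclosed in vesicles within endosomes would also be dark. That is a real limit on claims about uptake, although such protein could not signal through Raf either.

You could conclude that there was no detectable functional transfer of tagged, active K-Ras to the recipient cytosol over 40 hours under these conditions. That is a sound negative result, covering exosomes and any other route available in co-culture. It would not show that K-Ras is absent from exosomes, that they are never taken up, or that trace transfer cannot occur. To put a number on the limit, dilute co-expressing cells into reporter-only cells, confirm that they remain bright at 40 hours, and report the smallest signal distinguishable from Y40C.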